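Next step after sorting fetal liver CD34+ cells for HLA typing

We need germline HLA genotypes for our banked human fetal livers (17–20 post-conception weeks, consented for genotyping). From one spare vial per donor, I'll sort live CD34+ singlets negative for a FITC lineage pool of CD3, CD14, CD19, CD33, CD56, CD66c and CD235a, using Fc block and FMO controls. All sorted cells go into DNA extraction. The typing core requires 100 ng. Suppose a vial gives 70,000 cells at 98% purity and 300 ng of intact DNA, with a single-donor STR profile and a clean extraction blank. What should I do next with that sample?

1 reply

Start with whether the yield makes sense. A diploid human cell holds about 6.5 pg of DNA, so 70,000 cells contain roughly 450 ng, or a little more given that fetal progenitors are cycling. Your 300 ng represents about two thirds recovery, which is believable and three times what the core asks for.

Maternal cells are the contaminant that matters in fetal tissue, because they bring a third HLA haplotype. Even if every one of your 2% impurities were maternal, that would be 1,400 cells, and the non-inherited haplotype would supply about 1% of the copies at each locus, against roughly 50% for a true allele. In reality most of those stray cells will be fetal too. The single-donor STR profile argues against any substantial mixture, including maternal cells inside the CD34 gate, and the clean blank covers the extraction reagents.

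Your lineage pool does deserve a glance, since CD33 is expressed on many genuine fetal liver stem and progenitor cells. Dumping it may discard a good share of the CD34 population and skew what remains. That would matter for a functional or expression study, but the cells you kept carry the same inherited HLA alleles as those you lost, and you already have enough of them.

The same goes for their immaturity. Typing from DNA does not depend on how much HLA protein a cell displays, and any early lymphoid cells rearranging their antigen receptors leave the HLA loci untouched. With tens of thousands of uncultured cells contributing, an occasional somatic variant will not alter the call either.

Send the DNA to the core for HLA typing as it is, supplying at least their required 100 ng. I am very confident that a sample with those numbers is suitable for establishing the donor's germline genotype, and nothing you describe calls for another sort or a second vial.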